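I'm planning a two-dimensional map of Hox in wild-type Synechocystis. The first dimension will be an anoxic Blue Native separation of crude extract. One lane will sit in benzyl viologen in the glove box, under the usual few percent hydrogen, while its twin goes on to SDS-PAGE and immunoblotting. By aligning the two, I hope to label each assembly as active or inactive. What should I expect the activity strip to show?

I should expect bands around 165 and 140 kDa and a blank near 210 kDa. That blank is where I could go wrong. A prominent Hox form there stains under pure hydrogen but not with benzyl viologen in box gas. If the blot showed subunits at that position, I would label an active complex inactive. Adding a second dimension does nothing to change what the stain misses.

So I need three activity strips, equally loaded from one anoxic extract. I'll develop one in 1 mM methyl viologen and one in 1 mM benzyl viologen, both under 100% H2 in sealed containers flushed at a safely vented station. I expect the large band on both.

The third stays in the box with 1 mM benzyl viologen for the same period. Scarce hydrogen is only the likely explanation, so I'll then give it extra time before switching it to pure hydrogen. That will distinguish slow staining from a need for richer gas.

I'll align the blot against the pure hydrogen strips when assigning activity.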